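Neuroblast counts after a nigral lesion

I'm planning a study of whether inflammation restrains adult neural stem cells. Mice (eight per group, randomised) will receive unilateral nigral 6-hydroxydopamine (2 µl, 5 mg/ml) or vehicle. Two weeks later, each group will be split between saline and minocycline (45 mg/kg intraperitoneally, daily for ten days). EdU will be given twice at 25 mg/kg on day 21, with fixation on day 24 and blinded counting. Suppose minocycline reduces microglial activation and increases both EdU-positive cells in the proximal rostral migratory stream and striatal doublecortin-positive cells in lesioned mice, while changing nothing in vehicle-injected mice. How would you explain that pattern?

Let's picture a progenitor in the subventricular zone. After the lesion, nearby dopamine terminals degenerate and microglia become activated. From day 14, minocycline quietens those microglia. On day 21, a week into treatment, our cell takes up EdU if it is in S phase. Its daughters then have three days to enter the rostral migratory stream, stray into the striatum or die. Dosing continues up to about fixation, so we are observing them in the treated state.

Could our cell simply be responding to minocycline itself? The drug enters the brain and has actions beyond microglia, including inhibiting apoptosis and metalloproteinases. But a progenitor in a vehicle-injected mouse sees the same drug for the same time, and its counts do not change. A general effect large enough to explain our result should appear there too. We would instead need a direct action confined to lesioned tissue. That remains possible, but the observed fall in microglial activation offers the simpler explanation.

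Could the cell be getting its dopamine back? With 10 µg delivered directly into the nigra, most neuronal loss should be over before treatment starts, leaving little to rescue. Similar tyrosine hydroxylase staining in the two lesioned groups would confirm this.

We would explain the pattern as lesion-induced inflammation restraining the production or survival of new neuroblasts, and their appearance in the striatum, with minocycline relieving that restraint. Vehicle-injected mice show no change because they have little inflammation to suppress. This supports your hypothesis at the level of the stem cell lineage. Our three-day chase combines division, survival and migration, so it does not isolate the stem cells' own division rate, and doublecortin marks immature cells without showing that they become functioning neurons.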